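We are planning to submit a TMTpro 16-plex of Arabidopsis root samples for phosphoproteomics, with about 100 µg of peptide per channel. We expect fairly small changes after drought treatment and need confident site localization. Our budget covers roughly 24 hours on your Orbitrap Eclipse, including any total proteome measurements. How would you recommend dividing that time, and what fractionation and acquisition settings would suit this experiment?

I'd allocate 18 hours to phosphopeptides and six to the proteome, including loading overhead.

1. Confirm labeling exceeds 98%, pool, desalt and reserve 5% for the proteome. Enrich the remainder by Fe-NTA.
2. Fractionate both at high pH, concatenating into eight phosphopeptide fractions (135 minutes each) and four proteome fractions (90 minutes each).
3. For phosphopeptides, use 120,000 MS1 and 50,000 MS2 resolution, 0.7 m/z isolation, HCD around 35% and 120 ms maximum injection. Add FAIMS at −45 and −65 V, if available, to reduce ratio compression.
4. For the proteome, use real-time search SPS-MS3 for accurate protein correction.

Require localization probabilities of at least 0.75, or 0.9 for follow-up sites. Phosphopeptide SPS-MS3 is better if accurate fold changes outweigh depth. With two conditions, randomize eight biological replicates each across channels.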